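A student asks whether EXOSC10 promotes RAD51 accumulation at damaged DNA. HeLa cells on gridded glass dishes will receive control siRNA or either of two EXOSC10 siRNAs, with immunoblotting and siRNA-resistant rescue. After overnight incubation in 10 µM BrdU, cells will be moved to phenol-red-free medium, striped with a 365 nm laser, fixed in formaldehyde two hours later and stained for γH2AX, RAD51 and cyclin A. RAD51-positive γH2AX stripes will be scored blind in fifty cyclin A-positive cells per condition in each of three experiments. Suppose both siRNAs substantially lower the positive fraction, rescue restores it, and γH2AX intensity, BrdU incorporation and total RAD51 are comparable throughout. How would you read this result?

Fewer RAD51-positive stripes could reflect impaired accumulation, but could also arise if knockdown changed the cells being scored or the damage they received. Cell cycle is the most obvious alternative, because RAD51 loading is largely confined to S and G2, and depleting an RNA-processing factor could enrich for G1. Scoring only cyclin A-positive cells removes most of that concern. Shifts within S and G2 remain possible, but are unlikely to explain a substantial loss when both phases support loading.

Unequal damage deserves attention because BrdU sensitises DNA to 365 nm light. Slowly replicating cells might incorporate less and sustain fewer breaks. Here, however, BrdU incorporation and γH2AX intensity are both comparable. Although γH2AX alone is an imperfect dosimeter, their agreement makes weaker damage an unconvincing explanation. Identifying stripes by γH2AX also ensures that cells missed by the laser are not counted as failures.

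Reduced RAD51 supply is argued against by its unchanged total level. Off-target silencing is improbable when two siRNAs agree and a resistant construct restores the response.

The remaining limits concern the breadth of the claim. Laser stripes contain dense, mixed lesions, and a two-hour sample cannot distinguish delayed accumulation from a lasting block. Nor does the experiment show whether EXOSC10 acts at the break or through RNA processing elsewhere. None of this undermines the question asked, since a factor can promote accumulation indirectly or by speeding it up.

The result can be read, with good confidence, as showing that EXOSC10 promotes RAD51 accumulation at laser-damaged DNA in S/G2 HeLa cells, measured two hours after irradiation. The risk of an artefact appears low, and the student should go ahead as planned.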